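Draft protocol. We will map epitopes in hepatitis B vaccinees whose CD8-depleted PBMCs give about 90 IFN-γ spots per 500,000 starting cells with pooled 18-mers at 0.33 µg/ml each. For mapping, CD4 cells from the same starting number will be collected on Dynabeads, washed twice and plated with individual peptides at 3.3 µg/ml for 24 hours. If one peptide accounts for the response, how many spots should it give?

Comments. Between screening and follow-up, both the cells' surroundings and the strength of stimulation change. Counts needn't survive such changes, even apparent improvements, because purer cells may lack support and responses needn't rise with dose.

Here, capture on beads reduces CD4 counts roughly threefold, possibly by removing accessory cells. With pools, the higher concentration brings a similar, unexplained reduction, though this may not apply to single peptides. Neither figure is well established, and they may not multiply, but anticipate something like 30 spots or fewer. You could dismiss the right peptide as a minor contributor.

These conditions actually suit CD8 cells, which respond on their beads about as well as in CD4-depleted PBMCs. Capture those instead, and the same blood will map both subsets.

1. Rock the PBMCs with anti-CD8 beads, five to ten per expected CD8 cell, for 20 minutes at 4°C.
2. Collect the unbound fraction and pass it over the magnet again.
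3. Map CD4 epitopes in that fraction at 0.33 µg/ml.
4. Map any CD8 epitopes in the washed, bead-bound fraction at 3.3 µg/ml.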